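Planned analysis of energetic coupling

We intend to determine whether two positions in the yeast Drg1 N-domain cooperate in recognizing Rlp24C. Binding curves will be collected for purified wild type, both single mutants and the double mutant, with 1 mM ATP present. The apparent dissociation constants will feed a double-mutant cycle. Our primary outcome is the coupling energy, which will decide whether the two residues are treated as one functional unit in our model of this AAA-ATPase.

The conventional analysis builds one cycle from four proteins purified in a common buffer, which wrongly assumes that each binding change belongs to the substitution alone. A Drg1 variant can fail to bind when isolated without nucleotide and bind when isolated with ADP. That difference survives five minutes with 1 mM ATP. Purification with ADP also lowers the wild-type binding signal. Because the proteins do not all shift alike, the effect cannot be assumed to cancel around the cycle.

All four proteins will therefore be produced in two series, one nucleotide-free and one with 1 mM ADP throughout purification. Within each series we will calculate:

Coupling energy = RT ln[(Kd of double mutant × Kd of wild type) / (Kd of mutant A × Kd of mutant B)].

Undetectable binding will be entered as a bound and never replaced by a value from the other series. Since this design does not identify the cellular state, both cycles will be reported with their purification conditions. The model will join the residues unconditionally only if both cycles support coupling.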